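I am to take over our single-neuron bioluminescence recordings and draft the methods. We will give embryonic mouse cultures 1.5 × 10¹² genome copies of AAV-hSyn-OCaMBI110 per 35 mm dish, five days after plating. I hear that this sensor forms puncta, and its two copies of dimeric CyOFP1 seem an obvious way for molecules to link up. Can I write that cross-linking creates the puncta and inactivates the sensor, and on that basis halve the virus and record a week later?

No, I can't support either the sentence or the schedule. What I can say outright is that cultured neurons overexpressing Orange CaMBI 110 develop fluorescent puncta, and that those cells give weak bioluminescence and don't respond to stimulation. At our dose, the fourth day after transduction is workable and the fifth brings extensive aggregation.

Linking through CyOFP1 is plausible but unproven. The spots could also be sensor gathered at sites of degradation. Why the cells are dim and silent is a separate open question, so I shouldn't claim that linking inactivates anything. Nor can I assume that half the virus would keep them diffuse for a week.

My draft will read, "Cells with fluorescent puncta will be excluded because such cells are dim and unresponsive. The puncta may reflect oligomerization through CyOFP1 or accumulation at degradation sites."

The practical choice doesn't depend on the mechanism. BRIC gives no puncta with this expression protocol, and it outperforms Orange CaMBI 110 in response size even when only diffuse cells are counted. New experiments should use it, with 100 µM diphenylterazine.

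For recordings that have to stay with the old sensor, I have five things to do.

1. I'll keep the dose and book day 4, describing it as a usable day without calling it the optimum.
2. I'll tally punctate and diffuse neurons by fluorescence on days 3, 4 and 5 to check our window. When both are present, I'll compare them in one field of a sister dish given furimazine and then potassium.
3. I'll classify the experimental cells by fluorescence before viewing their responses.
4. I'll record in 100 µM furimazine and depolarize with about 30 mM final potassium.
5. I'll drop the punctate cells and give the fraction dropped.

If a faint culture is full of puncta, I'll replace it. The week-long wait comes out of the plan today, and BRIC goes on the order list.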